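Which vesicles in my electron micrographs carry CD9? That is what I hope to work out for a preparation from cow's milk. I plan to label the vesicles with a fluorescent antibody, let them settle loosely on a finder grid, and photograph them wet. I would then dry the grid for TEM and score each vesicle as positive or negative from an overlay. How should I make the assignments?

The usual approach is to align the grid landmarks and give each spot to the nearest vesicle, but that assumes nothing moves between images. GFP-labeled bacterial cellulose nanocrystals deposited from water do move, and tend to clump, probably because drying dislodges weakly attached particles. If your vesicles do likewise, you could call the wrong ones positive. Drying first is a gamble too, as it strongly dims those crystals.

Depositing in 1% gelatin makes the crystals traceable. Whether it helps vesicles is something to test:

1. Mix dilute labeled vesicles 1:1 by mass with 2% food-grade gelatin. Make a control with buffer replacing the gelatin.
2. Warm both at 45 °C for 15 minutes and cool to room temperature.
3. Apply 5 µL to identical finder grids, wait 2 minutes, and blot.
4. Map about 20 spots in the openings of each wet grid.
5. Dry both, and count the spots whose vesicles are in place and unclumped by TEM.

Score CD9 on gelatin grids if they give more matches with clear vesicle outlines. If the plain grid matches reliably and just as often, use that.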